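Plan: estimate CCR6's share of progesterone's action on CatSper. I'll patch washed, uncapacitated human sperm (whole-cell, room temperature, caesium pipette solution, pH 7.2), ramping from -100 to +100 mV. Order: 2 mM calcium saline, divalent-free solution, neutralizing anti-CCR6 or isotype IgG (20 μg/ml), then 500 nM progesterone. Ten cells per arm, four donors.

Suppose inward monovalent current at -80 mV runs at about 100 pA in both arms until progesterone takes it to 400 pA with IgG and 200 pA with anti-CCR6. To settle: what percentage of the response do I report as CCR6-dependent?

The progesterone response is the increase above the preceding current: 300 pA with IgG and 100 pA with anti-CCR6. The antibody therefore removes 200 of 300 pA.

Direct block of CatSper by the antibody could mimic CCR6 dependence. However, halving the stimulated current by simple channel block should also roughly halve the basal monovalent current, which is mainly carried by CatSper. That current stays near 100 pA in both arms after antibody addition, so such block is unlikely to explain the difference. The isotype arm also accounts for general IgG effects and rundown over the same period.

Seal leak could contribute to the baseline, but the recording in calcium saline provides an estimate of it, and a stable leak cancels when the increments are calculated.

The figure to report is about 67% of the progesterone-evoked current, with CCR6 dependence defined as sensitivity to the neutralizing antibody at -80 mV and 500 nM progesterone. Comparing total currents would give 50%, but that wrongly includes basal current in the response. The result does not imply that progesterone binds CCR6 directly.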